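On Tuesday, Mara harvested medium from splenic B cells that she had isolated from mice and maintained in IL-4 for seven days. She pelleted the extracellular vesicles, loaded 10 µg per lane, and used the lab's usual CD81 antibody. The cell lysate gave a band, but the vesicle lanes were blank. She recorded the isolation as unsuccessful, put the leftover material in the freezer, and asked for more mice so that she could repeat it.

Mara should test the frozen material for CD9 before using more mice. Her blank lanes are compatible with a successful isolation, because IL-4-only vesicles do not reliably show CD81 or CD63, even when the cells express them. Strong CD81 accompanies lipopolysaccharide stimulation, and strong CD63 accompanies lipopolysaccharide plus IL-4. She should run about 10 µg, non-reduced, and look for CD9 at 22–27 kDa above a processed cell-free medium control. Since the supporting evidence is limited, she should include a known CD9-positive sample before treating another blank as failure.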